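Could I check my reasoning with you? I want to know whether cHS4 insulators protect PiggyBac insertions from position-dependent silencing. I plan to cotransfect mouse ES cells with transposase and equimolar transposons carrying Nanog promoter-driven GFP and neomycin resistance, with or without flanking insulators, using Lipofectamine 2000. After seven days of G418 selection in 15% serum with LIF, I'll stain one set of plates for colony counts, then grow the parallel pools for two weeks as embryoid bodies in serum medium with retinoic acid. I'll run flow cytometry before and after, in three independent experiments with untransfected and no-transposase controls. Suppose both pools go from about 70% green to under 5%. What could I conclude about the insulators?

The thing to consider is what your reporter would do at a perfectly protected insertion site. The Nanog promoter depends on pluripotency factors such as Oct4 and Sox2, and two weeks as embryoid bodies in retinoic acid will remove those from nearly all the cells. cHS4 can limit encroaching heterochromatin, but it cannot supply missing activators. Both constructs should therefore switch off, and two weeks is ample time for existing GFP to disappear. This effect is large enough to explain the entire drop, and your untransfected and no-transposase controls cannot distinguish it from positional silencing.

The matching 70% starting values don't rescue the comparison. G418 has already selected for insertions that permit expression, multiple copies can mask a silent one, and Nanog varies naturally in serum with LIF. More colonies with insulators would be suggestive, but could also reflect differences in delivery or transposition.

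You could conclude that the reporter shuts down on differentiation with or without insulators, as expected, but not whether they protect against position-dependent silencing. To test that, use a promoter that stays active in differentiated cells yet is susceptible to position effects, such as PGK, and compare low-copy clones or copy-matched pools after withdrawing G418. Measure both the green fraction and the intensity, and confirm that the transgene is retained. If you want to keep your current constructs, passage the cells for several weeks without G418 in 2i with LIF, and score GFP loss among cells that still express endogenous Nanog.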